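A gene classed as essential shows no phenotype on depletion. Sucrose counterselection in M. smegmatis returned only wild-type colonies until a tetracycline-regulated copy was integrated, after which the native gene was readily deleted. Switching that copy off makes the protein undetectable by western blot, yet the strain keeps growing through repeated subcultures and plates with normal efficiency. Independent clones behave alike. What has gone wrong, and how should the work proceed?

Most likely the gene is dispensable on this medium and was classed as essential too soon. A deletion mutant has to arise, compete with wild-type siblings and survive sucrose, and a second copy could help at these stages without being needed for ordinary growth. Normal plating efficiency in independent clones argues against suppressors, and repeated subculture excludes a lingering protein pool. The alternative is that the gene is essential, but leaky expression supplies enough protein. A blank western only puts the level below detection, and some enzymes suffice at a few percent of normal.

Distinguish these by removing the regulated copy altogether. If it is at the L5 site, swap it for a differently marked empty vector, supplying integrase, with an equal amount of vector carrying the gene in parallel. Select only for the incoming marker and wait for slow growers. Check for loss of the old marker, since both vectors can coexist. If the empty vector swaps in about as readily as the control, confirm by internal PCR and Southern blot or genome sequencing that no copy survives elsewhere before calling the gene dispensable. You then have your null mutant, so measure its growth and complement any phenotype. Very rare nulls need sequencing for suppressors. Plenty of true replacements with the gene and none without supports essentiality on that medium.

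If it is essential, or neither vector swaps in, tighten the system with a weaker ribosome binding site or promoter, or add a DAS+4 tag for SspB-dependent degradation, first checking that the tagged protein complements. CRISPRi on top of promoter repression is a quick alternative. For an essential gene, tolerance of deep depletion is itself worth reporting, because it makes the protein a less attractive drug target.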